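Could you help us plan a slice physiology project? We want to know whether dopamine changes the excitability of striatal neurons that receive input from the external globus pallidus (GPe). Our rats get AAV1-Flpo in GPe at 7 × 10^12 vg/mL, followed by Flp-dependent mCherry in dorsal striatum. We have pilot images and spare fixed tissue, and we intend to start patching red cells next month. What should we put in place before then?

Most people would start patching and call every red cell a recipient. However, AAV1 also moves retrogradely, so you could be studying neurons selected for their output to GPe. Abandoning the design because that output is enormous would be premature, since your preparation appears to label mostly recipients. Experience differs between laboratories, so establish this in your own rats.

The decisive evidence is location. Pallidal boutons favor matrix over striosomes about fivefold, whereas neurons projecting to GPe favor neither.

1. Keep your titer, inject the reporter a week after Flpo, and allow more than two weeks for expression.
2. Obtain a retrograde reference by putting 5% FluoroGold at the same GPe coordinates in other rats. Wait at least four days before perfusing.
3. Obtain an anterograde reference by tracing GPe axons separately. Look for VGAT-positive boutons lacking VGluT1 and VGluT2, because motor cortical and thalamic fibers could mimic the matrix preference.
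4. Reveal striosomes with mu-opioid receptor staining. Within the reporter's spread, count somata in each striosome and an equally sized neighboring patch of matrix.
5. Compute matrix/(matrix + striosome) per animal, calling it V for virus and T for tracer. Go ahead if V moves well away from T toward the bouton pattern. If they are similar, suspect retrograde labeling.
6. Estimate the largest retrograde share as (1 − V)/(1 − T). This rough bound counts all red striosomal cells as retrograde and assumes that both agents sample projection neurons alike.
7. The bound also requires equal reporter performance across compartments, so verify that a constitutive reporter in the same capsid labels striosomes.

You can then test dopamine on putative recipients. To confirm input to particular cells, record while stimulating GPe axons optogenetically. Use a cesium chloride internal, as potassium chloride can miss more than half of these probably distal connections. Measure excitability in separate recordings, because cesium blocks potassium channels.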